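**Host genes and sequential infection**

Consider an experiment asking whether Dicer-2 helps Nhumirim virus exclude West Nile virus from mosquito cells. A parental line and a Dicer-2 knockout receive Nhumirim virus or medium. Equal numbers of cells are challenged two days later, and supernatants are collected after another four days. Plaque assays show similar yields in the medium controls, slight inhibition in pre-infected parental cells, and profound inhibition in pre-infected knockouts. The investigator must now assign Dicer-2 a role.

No role can be assigned before the health of the cultures is known. RNA interference restrains insect-specific viruses, and removing it can turn a quiet infection into a destructive one. Failing cells may depress challenge yields by several logs, easily hiding the loss of a true effect of about one log. Even "Dicer-2 is unnecessary" is therefore unsupported. Counting at challenge comes too early to detect this, while medium controls lack the virus responsible.

Proceed as follows:

1. Maintain both lines with Nhumirim virus alone, alongside mocks, for all six days.
2. Examine the monolayers and run MTT assays, expressing each infected signal as a percentage of its own line's mock.
3. Tabulate these percentages next to log10(control titre / pre-infected titre).
4. Challenge parallel cultures with an unrelated virus. Inhibition found only in damaged cultures suggests a nonspecific effect.

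Interpret the knockout only if both lines remain comparably healthy. Otherwise, report probable cytopathic effects and study exclusion mainly in the parental line. The supporting evidence is correlational and limited, so measure the damage for each new virus.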